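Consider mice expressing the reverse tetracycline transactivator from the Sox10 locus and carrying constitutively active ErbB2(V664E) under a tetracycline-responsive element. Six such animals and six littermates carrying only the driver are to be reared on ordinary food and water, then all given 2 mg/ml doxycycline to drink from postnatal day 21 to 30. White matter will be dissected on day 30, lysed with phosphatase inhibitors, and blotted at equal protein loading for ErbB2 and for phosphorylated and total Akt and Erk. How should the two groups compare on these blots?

The signal begins with doxycycline passing from the water into the brain. Entry is limited, but 2 mg/ml for nine days is a conventional inducing regimen, and both groups share the drug and the Sox10 driver. In oligodendrocyte-lineage cells, rtTA then switches on the transgene. Some expression could occur before day 21, since tetracycline-responsive elements can leak. To upset your comparison, though, that leak would have to remove the expressing cells or shut down their signalling beforehand. That is unlikely for a system that is largely off without drug. Modest leak would push in the same direction as induction, and uninduced carriers would matter mainly for a claim about exact onset.

Once made, the mutant receptor dimerises without ligand and drives the PI3K–Akt and Ras–Erk pathways. Some receptor will be internalised and degraded, and feedback will restrain the kinases, but continuing doxycycline keeps replenishing it through day 30.

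Dissection then mixes the expressing cells with axons, astrocytes and microglia, which contribute their own Akt and Erk. This dilutes the change, but oligodendrocyte-lineage cells are abundant in white matter, so it is unlikely to erase it. During lysis, your inhibitors preserve the phosphates provided the tissue is chilled promptly, and an adequate detergent keeps the membrane receptor from being lost in the pellet. Dividing each phospho-signal by its total protein then largely allows for differences in kinase abundance.

You should see clearly more ErbB2, at about 185 kDa, in the double-transgenic mice, together with higher phospho-Akt/Akt and phospho-Erk/Erk ratios. Total Akt and Erk should be broadly similar between groups. Expect the phosphorylation increases to be smaller in fold terms than the receptor increase, while the driver-only littermates show endogenous ErbB2 and basal phosphorylation.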